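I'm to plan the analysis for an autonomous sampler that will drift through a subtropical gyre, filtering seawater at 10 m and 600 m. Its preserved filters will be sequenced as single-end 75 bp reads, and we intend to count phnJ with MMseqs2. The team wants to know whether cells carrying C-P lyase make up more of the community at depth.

One gene could mislead me. In pooled ocean data with 100–125 bp reads and DIAMOND, phnJ rises with depth while its obligate partner phnI falls, and surface phnJ often reads about tenfold higher. My read length and software differ, so I'll start by checking agreement.

I'll count phnI, phnJ and phnM, divide each by gene length and copies per carrier, and scale to length-corrected housekeeping counts. Then I'll compare abundance, best-hit taxa and depth direction. If they agree, I'll report a pathway trend. Otherwise, the team gets three profiles with the conflict left open.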